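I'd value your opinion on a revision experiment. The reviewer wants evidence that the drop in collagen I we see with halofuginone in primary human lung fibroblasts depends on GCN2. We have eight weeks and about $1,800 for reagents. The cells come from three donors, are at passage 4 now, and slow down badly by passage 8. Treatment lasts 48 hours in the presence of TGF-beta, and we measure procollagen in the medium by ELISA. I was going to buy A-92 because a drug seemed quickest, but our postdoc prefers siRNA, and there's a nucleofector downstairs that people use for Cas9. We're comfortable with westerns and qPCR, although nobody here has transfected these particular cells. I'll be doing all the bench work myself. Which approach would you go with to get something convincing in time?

I'd go with siRNA and use A-92 as supporting evidence. A reviewer can dismiss an inhibitor alone as off-target, and lung fibroblasts usually transfect well with lipid. Two siRNAs, a control, RNAiMAX, a GCN2 antibody and a little drug should roughly fit your budget, but price any extra ELISA plates first.

Spend the first two weeks freezing early-passage vials from all donors and piloting in one. Try two independent EIF2AK4 siRNAs at 10 to 20 nM against a non-targeting control, aiming for at least 80% protein loss at 72 hours. Also confirm that knockdown blunts ATF4 induction after four to six hours of halofuginone, because residual GCN2 can still signal.

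Use weeks three to six for all three donors at passage 5 or 6. Start treatment 48 to 72 hours after transfection, giving each siRNA untreated, TGF-beta and TGF-beta plus halofuginone wells. Use fresh medium with consistent ascorbate, normalise procollagen to cell number, and check knockdown at harvest. Alongside, run A-92 at the lowest dose that blocks ATF4, probably 1 to 5 µM, with a drug-only control. Compare the percentage drop caused by halofuginone within each condition, since losing GCN2 may itself shift collagen. That leaves two weeks for repeats.

If the pilot knockdown is inadequate, switch straight to nucleofecting Cas9 protein with two or three guides and use the uncloned pools. That can give more complete loss, but costs a passage or two.

Be prepared for the collagen drop to survive. Halofuginone inhibits prolyl-tRNA synthetase upstream of GCN2, so it can reduce synthesis of proline-rich collagen directly, and losing GCN2 could even make that worse. I'd therefore include a rescue with about 2 mM proline, which tests whether the effect is on target, and collect RNA for COL1A1. With verified knockdown and a proline rescue, even a GCN2-independent result answers the reviewer, and you can revise the claim accordingly.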